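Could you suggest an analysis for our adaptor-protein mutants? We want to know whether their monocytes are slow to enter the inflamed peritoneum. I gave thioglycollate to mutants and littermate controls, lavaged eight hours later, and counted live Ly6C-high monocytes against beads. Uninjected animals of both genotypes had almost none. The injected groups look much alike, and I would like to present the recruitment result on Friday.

Most people would compare the counts between genotypes, and you should too. That comparison can mislead after three or four days, when numbers reflect both arrival and loss, and sluggish cells might do both slowly. Such data call for an LPS-triggered exit test and a transwell assay. You sampled at eight hours, while monocytes were still building up from almost nothing, so your counts mainly reflect entry.

Compare natural-log counts, then exponentiate the difference and its confidence limits. If that interval excludes any reduction you would consider meaningful, report comparable early recruitment.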